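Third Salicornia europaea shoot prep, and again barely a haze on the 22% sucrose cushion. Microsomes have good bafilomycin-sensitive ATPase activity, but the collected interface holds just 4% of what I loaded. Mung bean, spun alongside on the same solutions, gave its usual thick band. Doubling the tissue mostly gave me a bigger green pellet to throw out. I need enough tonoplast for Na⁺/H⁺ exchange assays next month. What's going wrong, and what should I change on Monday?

Your tonoplast is most likely in the green pellet you're discarding. The mung bean clears your solutions and spin, but tonoplast isn't always the lightest membrane. In Salicornia bigelovii shoots it bands at an estimated 26 to 31% (w/w) sucrose, so most would sink through 22%. S. europaea may well be similar, but needs checking. Less likely, salt carried over from the shoots may be clumping vesicles with thylakoids.

On Monday, use about 4 mL of buffer per gram and wash the microsomes once in low-salt buffer containing 250 mM sucrose, 2 mM EDTA and fresh DTT. Resuspend gently in a glass homogenizer, layer over a continuous 20 to 45% gradient, and spin for about 14 hours at 100,000 × g and 4°C in a swinging bucket. Collect twelve fractions and read their sucrose concentrations. If you can't calibrate first, try 22% over 34% for two to three hours and collect between those layers.

Keep every fraction, the load layer and the pellet. Compare total bafilomycin-sensitive activity in each with the input, since 4% of the protein could still be a useful yield. For later preps, choose steps just lighter and just denser than the peak. Recovery at or above the 22% level after washing points to clumping. If activity stays in the load layer, make that buffer lighter by replacing sucrose with sorbitol.

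Choose the fraction with good proton pumping and little vanadate-sensitive ATPase, because denser cuts admit more plasma membrane, which has its own Na⁺/H⁺ exchanger. If none separates cleanly, use washed microsomes with vanadate and azide, confirming that bafilomycin abolishes pumping. Snap-freeze aliquots in 10% glycerol, and test a thawed one before stockpiling for next month.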